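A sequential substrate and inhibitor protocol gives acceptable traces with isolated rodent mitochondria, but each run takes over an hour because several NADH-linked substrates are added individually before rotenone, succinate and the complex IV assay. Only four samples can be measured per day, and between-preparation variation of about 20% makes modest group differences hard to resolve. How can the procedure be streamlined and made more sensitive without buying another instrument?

Add pyruvate, malate and glutamate together and run every experimental sample alongside a control prepared the same day. Separate additions are only worth their time if you're asking about a particular dehydrogenase or transporter.

Start with 5 mM pyruvate, 2 mM malate and 10 mM glutamate in the chamber, add mitochondria and record leak. Follow with 2.5 mM ADP, 10 µM cytochrome c, 10 mM succinate, 0.5 µM rotenone and 2.5 µM antimycin A. That should take around 30 minutes. Load enough protein for quick, clear plateaus without needing reoxygenation, often 0.05 to 0.1 mg/mL in a high-resolution instrument and more for liver. Compare the old and new protocols on a few shared preparations before switching.

If your current series includes α-ketoglutarate, drop it or give it its own run. In brain mitochondria it can suppress the later succinate rate despite rotenone and mask a group difference, probably because it favours formation of oxaloacetate, a complex II inhibitor that glutamate removes. Other tissues may differ, so check by comparing succinate rates after glutamate/malate and after α-ketoglutarate/malate in preparations from both groups.

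Complex IV is the next thing to move, because ascorbate and TMPD need an autoxidation correction and often reoxygenation. Measure it spectrophotometrically on frozen aliquots in one batch. Six to eight runs a day then becomes plausible, but don't shorten the ethanol washes, since rotenone carryover adds variation.

For sensitivity, find out where the 20% comes from by running one preparation several times. If replicates agree within 5 to 10%, most of the spread comes from animals, isolation or normalization, and extra runs are better spent on more animals. If they don't, look at mixing and pipetting of the suspension, chamber calibration and time on ice. Normalizing to citrate synthase helps when purity varies, while within-run ratios, such as NADH-linked to succinate-linked respiration, cancel loading error altogether. Keep absolute rates too, because ratios hide a uniform decline.

Alternate chambers and run order between groups, choose one primary outcome, and include day as a block in the analysis. With 20% variation, detecting a 20% difference at 80% power takes about 17 animals per group, whereas at 12% it takes about seven. If isolation remains the main source of scatter, try fresh homogenate, which is faster and avoids variable recovery of mitochondria.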